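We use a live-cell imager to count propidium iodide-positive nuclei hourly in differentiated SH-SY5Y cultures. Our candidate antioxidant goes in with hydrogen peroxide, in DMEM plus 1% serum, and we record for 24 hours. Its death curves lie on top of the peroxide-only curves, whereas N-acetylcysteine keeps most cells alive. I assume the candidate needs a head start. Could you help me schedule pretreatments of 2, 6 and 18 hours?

Try another medium before changing the timing. Low-serum DMEM can obscure protection however death is counted, and N-acetylcysteine succeeds regardless. A day before imaging, put half the wells into serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27. Titrate peroxide to equal killing in both media, expecting Neurobasal to need less. Add nontoxic candidate doses simultaneously with peroxide, since rescue can emerge without pretreatment, and include 5 µM carnosic acid as a medium-sensitive control. Evidence beyond that compound is lacking, so test whether your candidate's effect differs between media through the interaction term.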